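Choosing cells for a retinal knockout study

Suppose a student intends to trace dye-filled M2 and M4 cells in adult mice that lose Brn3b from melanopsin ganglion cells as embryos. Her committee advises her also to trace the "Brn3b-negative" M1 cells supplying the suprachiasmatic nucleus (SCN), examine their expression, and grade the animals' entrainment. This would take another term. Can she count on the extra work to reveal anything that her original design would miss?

Yes. In this knockout, SCN-projecting M1 cells have smaller somas and arbors, and M1 shifts in the same direction as M2 and M4, toward smaller size and more melanopsin mRNA. Entrainment persists in males but is weaker. Her original design would miss both the M1 change and the behavioral one. The name "negative" records only that these cells survive Brn3b-driven toxin ablation.

The most valuable addition is the anatomy. Label the cells in control and knockout Opn4-Cre mice, for example by injecting the SCN bilaterally with 150 nl of a retrograde, Cre-dependent AAV reporter at about 8 × 10^12 GC/mL. Count them, and compare somas and arbors between genotypes at matched retinal positions. Counting alone will not do, because the number of melanopsin-labeled cells is preserved.

For behavior, a suitable schedule is three weeks of wheel running under a 12:12 cycle at 100 lux, with the last eight days scored. Expect knockout males to show lower amplitude, more light-phase activity, and earlier, more variable onsets.

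The expression work addresses the cause, which is less settled, since the evidence that these cells contain a little Brn3b mRNA is thin. Process control and knockout retinas in one in situ hybridization batch, adding ablation survivors if available. Confirm deletion, because unexcised cells raise the knockout background, and then compare signals cell by cell. If most control cells exceed background, call them low-expressing and test dependence with a deletion confined to them. If only some do, treat the population as possibly mixed. If none do, report expression as undetected and consider earlier expression or effects relayed through other subtypes.

The student should take the extra term and make SCN-projecting M1 cells a full experimental group.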